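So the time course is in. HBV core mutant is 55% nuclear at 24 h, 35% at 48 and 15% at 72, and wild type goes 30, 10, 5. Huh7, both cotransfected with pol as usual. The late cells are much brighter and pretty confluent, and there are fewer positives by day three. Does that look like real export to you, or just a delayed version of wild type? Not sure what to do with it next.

It looks more like a delayed version of wild type, which normally turns cytoplasmic as core accumulates. Your mutant at 48 and 72 hours (35 and 15%) resembles wild type a day earlier (30 and 10%). These numbers can't establish export for either, though, because new core accumulating in the cytoplasm, loss of cells with nuclear core, and redistribution at mitosis could all give that decline. Confluence may contribute too.

First, go back to the images and measure nuclear and cytoplasmic intensity separately, using unsaturated cells at matched settings. Steady nuclear signal with rising cytoplasmic signal suggests accumulation, while falling nuclear signal leaves export possible. Then plot the ratio against brightness. If both constructs fall on one curve, the mutant may simply accumulate more slowly.

Next, repeat with sparser seeding and the usual versus a quarter dose of core plasmid, keeping total DNA constant with empty vector. Excess pol tends to hold core in the cytoplasm, so scale it with the core plasmid, starting below one-fifth of its mass, and include wells without pol to see whether it contributes. Count positives and total cells per well, including a look for floaters, to distinguish dilution from death. Aim for three independent runs.

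To test export, add cycloheximide at 24 hours, around 50 µg/ml, and fix at 0, 4 and 8 hours alongside vehicle controls. Nuclear loss with cytoplasmic gain and a steady total would support it. Leptomycin B is only informative if it blocks the shift, since core can use CRM1-independent export. If the chase is too short, use an inducible construct and switch it off. For routine comparisons, I'd fix at 24 or 48 hours.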